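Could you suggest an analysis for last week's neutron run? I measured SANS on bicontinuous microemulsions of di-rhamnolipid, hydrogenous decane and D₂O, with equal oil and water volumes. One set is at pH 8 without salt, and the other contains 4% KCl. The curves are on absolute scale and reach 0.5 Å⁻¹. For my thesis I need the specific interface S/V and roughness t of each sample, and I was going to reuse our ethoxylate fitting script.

Your high-q signal comes from the oil–water boundary and probably also from hydrated sugar headgroups, whose contribution makes fits understate t and overstate S/V. Fix the background independently, fit I = Kq⁻⁴exp(−q²t²), and plot q⁴exp(q²t²)I against q. Your salt-free set may never flatten. If a shoulder survives reasonable background and t adjustments, withhold both numbers. Wherever you find a plateau, call them apparent. Also take the period d from the peak and evaluate (d/2)(S/V)/[φ(1−φ)], using your oil fraction φ = 0.5. Anything well above 6–7 suggests an exaggerated area.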